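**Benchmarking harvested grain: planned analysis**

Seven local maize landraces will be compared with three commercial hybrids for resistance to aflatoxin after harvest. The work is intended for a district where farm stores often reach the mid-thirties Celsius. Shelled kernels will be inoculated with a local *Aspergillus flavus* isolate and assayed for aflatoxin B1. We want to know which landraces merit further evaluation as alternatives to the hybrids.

Each toxin value arises from a fungus meeting living kernels at a particular temperature, and it may not hold at another. A landrace resistant at the customary 31°C can accumulate dozens of times more aflatoxin at 35°C with little sporulation. This is established for no more than one accession and isolate, so we will examine each entry directly.

All entries and a known susceptible landrace will be run at both temperatures. Intact viable kernels at 25% moisture will receive about 350,000 spores per gram, with three 10 g flasks per entry and temperature held for five days. Only toxin will determine the ranking.

Each landrace's 35°C mean will be compared with its own 31°C mean, the susceptible landrace and the hybrids. Beating a hybrid will not suffice, because a landrace whose resistance has collapsed can still carry somewhat less toxin than a susceptible hybrid.

Whether these flasks predict real stores is uncertain. We will therefore send to storage trials the landraces that stay low at 35°C while the susceptible landrace stays high.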